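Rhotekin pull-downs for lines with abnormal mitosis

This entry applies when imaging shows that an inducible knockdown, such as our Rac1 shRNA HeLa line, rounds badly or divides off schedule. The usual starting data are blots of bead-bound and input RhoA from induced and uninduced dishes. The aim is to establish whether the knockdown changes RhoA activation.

A pull-down band pools RhoA-GTP from millions of cells, with each cell-cycle phase contributing according to its abundance. An increase restricted to the G2 minority may therefore barely darken it.

1. Prepare induced and uninduced pairs for asynchronous, G1/S and G2 harvests. Rac1 loss can raise RhoA in G2, but evidence across cell types is thin, so test all three.
2. For G2, apply about 9 µM RO-3306 for 16–20 hours. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. Give the asynchronous pair vehicle as a reference.
3. Harvest on ice straight from the block and add beads promptly. Released cultures can drift into different phases, and bound GTP hydrolyzes in lysates.
4. Check DNA content in spare dishes, because unequal enrichment can mimic a knockdown effect. G2 inputs should show high cyclin B1 and little phospho-histone H3.
5. Divide bound by total RhoA to allow for expression differences, and compare within each pair across at least three independent experiments.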